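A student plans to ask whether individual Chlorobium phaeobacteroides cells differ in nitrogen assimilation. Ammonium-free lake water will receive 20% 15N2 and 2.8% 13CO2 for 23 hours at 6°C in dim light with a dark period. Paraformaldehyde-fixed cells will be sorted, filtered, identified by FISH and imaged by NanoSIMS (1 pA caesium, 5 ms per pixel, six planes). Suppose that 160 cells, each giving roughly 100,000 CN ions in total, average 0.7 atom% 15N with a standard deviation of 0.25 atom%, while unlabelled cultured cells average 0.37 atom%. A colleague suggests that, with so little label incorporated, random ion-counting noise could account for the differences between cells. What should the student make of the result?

I can put a number on the colleague's suggestion. At 0.7 atom%, 100,000 CN ions include about 700 carrying 15N. The Poisson uncertainty is the square root of that, about 26 ions, or 0.026 atom%. The observed standard deviation is nearly ten times larger, so counting contributes only about 1% of the variance. To explain the whole spread, each cell would have to yield only about 1,100 ions.

Next I wonder what the preparation does to the cells. Paraformaldehyde adds carbon but no nitrogen, although fixation and washing can release soluble labelled compounds. FISH probes and formamide can leave unlabelled nitrogen behind, as can nitrogenous residues on the filter. These pull enrichment towards natural abundance, perhaps unevenly. But the mean excess is 0.33 atom%, so the spread is about 75% of it. Even a roughly 20% cell-to-cell variation in dilution would contribute only about 0.07 atom%, which is far too little.

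The gas could also bring traces of labelled ammonium, which cells in ammonium-free water would readily take up. That makes a batch check worthwhile before attributing all the uptake to N2 fixation, but differences in assimilating it would still be biological.

I would therefore read this as real cell-to-cell variation in 15N assimilation over the 23 hours. Subtracting the counting variance leaves a standard deviation of 0.249 atom%, essentially unchanged. The student should report that spread alongside the counting error, noting that processing probably makes the absolute enrichments somewhat low.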